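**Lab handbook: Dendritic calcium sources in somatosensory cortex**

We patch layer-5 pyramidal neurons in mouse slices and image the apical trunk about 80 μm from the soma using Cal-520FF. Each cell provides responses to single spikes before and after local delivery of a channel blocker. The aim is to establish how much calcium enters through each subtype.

1. **Repeat every drug application while imaging voltage at 80 μm.** Use JPW1114 at 20 kHz in 8–10 cells. The formula 1 − drug/control requires a stable dendritic spike, which the somatic electrode cannot confirm.

2. **Compare spike heights.** ML218 with NNC 55-0396 can lower the peak, so even a calcium loss of a third leaves T-type entry uncertain. Report both changes and try an unrelated blocker.

3. **Align peaks and subtract control from drug.** Compare 0–0.5, 0.5–1 and 1–2.5 ms after the peak against baseline noise. Widening in the earliest window suggests lost BK potassium current, which is how N-type block can increase calcium.

4. **Follow up early widening or increased calcium in 1 μM iberiotoxin.** With BK already blocked, add the calcium blocker and calculate 1 − both/iberiotoxin. A switch from gain to loss supports coupling. The number describes a broadened spike.

5. **Assign shares only after selective block with an unchanged spike.** Verify this for each new preparation, because results conflict across laboratories and these effects may differ in size or sign.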